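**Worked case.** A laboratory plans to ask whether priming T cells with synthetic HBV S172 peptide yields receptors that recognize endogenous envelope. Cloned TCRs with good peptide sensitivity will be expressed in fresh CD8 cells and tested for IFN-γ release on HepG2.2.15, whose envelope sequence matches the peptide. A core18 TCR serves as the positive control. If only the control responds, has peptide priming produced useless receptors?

Sequence mismatch comes to mind first, but the epitope is identical in peptide and target.

The weakness is that a general inability is being inferred from one cell line, checked with a control that sees something else. Each epitope has its own yield from processing, so success with one cannot certify another.

The core18 response thus leaves S172 display unproven. Indeed, an S172 TCR can miss HepG2.2.15 yet kill HepG2-SML, which makes more envelope. Antigen may simply be too low for a receptor of modest avidity, though cellular background may also contribute. The laboratory risks condemning a priming method that worked.

These receptors cannot be rejected on this line alone. The original experiment should span antigen levels and backgrounds, using both HepG2 derivatives, S-transfected HLA-A2 HeLa, and antigen-negative counterparts. Measure IFN-γ and viability with TCR-positive effectors at 1:1 to 1:50, and interpret a negative only where some S172 TCR responds antigen-specifically.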